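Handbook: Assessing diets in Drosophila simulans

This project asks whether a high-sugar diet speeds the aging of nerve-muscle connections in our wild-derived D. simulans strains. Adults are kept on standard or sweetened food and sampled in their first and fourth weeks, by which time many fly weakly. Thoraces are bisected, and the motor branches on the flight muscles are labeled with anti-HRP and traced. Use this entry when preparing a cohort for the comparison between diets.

1. Include Synapsin and dPak antibodies, and base the verdict on them. HRP also labels branches whose synapses have decayed. In aging D. melanogaster mutants, such branches often persist or extend, and the direction varies with background and perturbation.
2. Pilot young and old flies from each strain. The pattern is not established for this species or for diet, so confirm that both antibodies work and see which way length moves.
3. Image one defined region of the same fiber to a set depth, because a larger volume contains more neurite.
4. Select boutons from HRP alone. Otherwise, those lacking a marker vanish from the denominator.
5. Score each marker as 100 × positive boutons / all boutons, with a cutoff fixed from young flies on standard food, so that fading is not adjusted away.
6. Test the diet-by-age interaction within each strain to allow for ordinary aging. Extra marker loss on sugar supports poorer maintenance, whatever length does.
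7. Report length, bouton counts and flight alongside, since staining cannot establish functional failure.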